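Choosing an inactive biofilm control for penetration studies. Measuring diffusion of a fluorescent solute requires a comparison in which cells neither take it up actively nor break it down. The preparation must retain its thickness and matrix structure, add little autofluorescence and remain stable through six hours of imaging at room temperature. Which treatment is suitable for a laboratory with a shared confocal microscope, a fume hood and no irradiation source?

Use methanol-free 4% formaldehyde, which preserves structure reasonably well with little autofluorescence. Glutaraldehyde fluoresces, while heat and ethanol distort the matrix.

1. Fix the attached, hydrated biofilm in the hood for one hour, or two if thick, using a buffer such as PBS.
2. Rinse, quench with 100 mM glycine for 15 minutes and wash three times in imaging buffer.
3. Image in a sealed chamber, comparing thickness before fixation, afterwards and at six hours.
4. Confirm killing by plating a spare sample. Incubate another with the solute for six hours and check for breakdown by chromatography, since some enzymes survive fixation.

Fixation can let solute enter cells passively or alter matrix binding. If that distorts the profiles, try sodium azide for two hours beforehand and throughout, with facility approval, bearing in mind that fermentation and extracellular enzymes can continue. Some biofilms need several percent, far above preservative doses, so titrate 0.5 to 10% (w/v) against a metabolic readout and include an equimolar sodium chloride control. Azide is highly toxic, so prepare it in the hood, away from acids.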